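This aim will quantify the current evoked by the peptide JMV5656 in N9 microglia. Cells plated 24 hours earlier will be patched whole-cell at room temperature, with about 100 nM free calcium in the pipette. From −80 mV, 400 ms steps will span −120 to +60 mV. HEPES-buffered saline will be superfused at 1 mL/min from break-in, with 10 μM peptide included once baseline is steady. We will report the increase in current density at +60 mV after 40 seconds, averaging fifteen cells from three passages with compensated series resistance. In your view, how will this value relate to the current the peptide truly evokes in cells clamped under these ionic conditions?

Let's follow one cell from the moment we break in. Saline is already moving over it, so could shear open mechanosensitive channels and imitate a response? Microglia have such channels, but to fool us, their current would have to change when the peptide arrives. At 1 mL/min in an ordinary chamber the force is gentle, and it is the same before and during application. Any standing shear current is therefore in the baseline we subtract. We would need a substantial jolt at the switch, and nothing here suggests one.

Over the next few minutes, the cell's cytoplasm exchanges with our pipette solution. Free calcium settles near 100 nM, low enough to leave calcium-activated potassium channels mostly shut and available to open. Small soluble molecules wash out too, and the pipette buffer may blunt a calcium rise. Could the cell stop being representative while we wait? It may well respond differently from an intact microglial cell at 37 °C, but we are asking about a clamped cell under these ionic conditions, so dialysis is part of what we set out to measure. Waiting for a steady baseline also lets the early changes settle, and leftover drift over 40 seconds should be small beside a clear response.

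Then the peptide arrives. In 40 seconds we deliver about 0.7 mL, enough to exchange a typical small chamber, and receptor signalling works within seconds to tens of seconds. The cell is meeting the peptide for the first time, so we sample its early response, although not necessarily the exact peak.

We should therefore expect the reported increase to be a fair estimate of the true peptide-evoked current density at +60 mV and 40 seconds, with ordinary cell-to-cell scatter and no substantial inflation from flow. We can run the aim as written.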